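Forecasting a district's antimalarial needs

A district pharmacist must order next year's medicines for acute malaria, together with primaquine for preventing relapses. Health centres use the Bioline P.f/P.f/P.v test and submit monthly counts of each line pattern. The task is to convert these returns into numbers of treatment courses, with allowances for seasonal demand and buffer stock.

The customary forecast assigns every falciparum-labelled line to falciparum and bases relapse prevention on the vivax line, which can leave ovale patients unprovided for. With this product, some ovale and malariae infections appear solely on the falciparum pLDH line, T2.

Count T2-only results separately as malaria awaiting identification. Budget a falciparum-effective course for every one, since treatment cannot wait, and fund expert microscopy or four-species PCR. Then estimate:

Additional relapse-prevention courses = expected T2-only cases × fraction confirmed as ovale × fraction eligible for primaquine.

Take the ovale fraction from consecutive local T2-only cases. A borrowed figure is unreliable, because ovale's reaction rate is poorly known and laboratories report conflicting results. The district laboratory should also run its lots against about ten PCR-proven malariae or ovale monoinfections, chosen whatever their rapid test showed, with falciparum and negative controls.

Order acute treatment for the whole T2-only group now, and adjust the primaquine order as species confirmations arrive.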